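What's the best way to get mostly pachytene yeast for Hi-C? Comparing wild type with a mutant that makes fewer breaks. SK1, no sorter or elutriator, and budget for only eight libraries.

Use ndt80Δ in both strains, so that cells accumulate in pachytene without any sorting. I'd spend the eight libraries on four independent cultures per genotype at one time point, processed in matched pairs.

Pregrow in YPA for about 14 hours, wash, and resuspend in sporulation medium at an OD600 near 2. Shake hard at 30°C in flasks ten times the culture volume. Harvest at about 8 hours, fixing with 3% formaldehyde or as your Hi-C protocol specifies. Avoid overnight arrest, since chromosomes keep changing while held and some low-break mutants regain synapsis, probably through extra breaks. A short SK1 arrest may or may not do this, so check against spreads of your mutant with NDT80 intact, at peak prophase.

Fix and freeze spare cultures, then choose which to sequence using spreads stained for Zip1 and Red1 or Rec8. Aim for at least 80% meiotic nuclei in both strains. Your mutant may never synapse fully, so match cultures on meiotic entry and record synapsis as a result.

There are two good alternatives:

- If you need to know whether the mutant catches up given extra time, use two time points, such as 6 and 9 hours, with two replicates each.
- If entry is poorly synchronised, use copper-inducible IME1 alongside ndt80Δ, at the cost of more strain building.

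Sequence the libraries shallowly first to check their quality, and downsample to equal numbers of valid contacts before comparing maps.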